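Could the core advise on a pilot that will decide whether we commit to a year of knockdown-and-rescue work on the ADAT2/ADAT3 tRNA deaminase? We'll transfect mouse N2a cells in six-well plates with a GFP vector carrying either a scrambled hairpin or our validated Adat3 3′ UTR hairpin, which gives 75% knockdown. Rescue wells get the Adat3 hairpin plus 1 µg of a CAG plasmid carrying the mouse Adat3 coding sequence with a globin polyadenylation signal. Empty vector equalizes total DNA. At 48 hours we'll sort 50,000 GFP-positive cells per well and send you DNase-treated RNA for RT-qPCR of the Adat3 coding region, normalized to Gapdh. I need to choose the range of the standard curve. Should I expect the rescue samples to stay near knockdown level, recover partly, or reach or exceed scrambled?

The hairpin targets the 3′ UTR, and your rescue construct replaces that with a globin sequence, so its transcript should escape silencing. Our coding region assay will count both messages, which means rescue wells start at about 25% of scrambled and gain whatever the plasmid makes.

Could that addition be small? It would be if the sorted cells lacked the rescue plasmid, since GFP reports only the hairpin vector. But plasmids mixed before transfection mostly enter the same cells, and sorting enriches for good uptake. Promoter competition could trim expression, yet CAG is strong in N2a cells, 48 hours is near the usual peak, and many plasmid copies are being compared with an endogenous gene that is typically modestly expressed. Excess ADAT3 might be unstable without enough ADAT2, but that would limit protein and activity, with no evident reason to cap the mRNA. Gapdh is also unlikely to shift enough to change the ranking.

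A high reading could mislead you, though, if some of it isn't RNA. The plasmid contains the same amplicon as the cDNA, and DNase can leave a little behind when there is so much to digest. Scrambled and knockdown wells wouldn't reveal this, because they contain no Adat3 plasmid. Running rescue RNA without reverse transcriptase would, for the cost of a few wells. Carryover could inflate the figure, but it gives no reason to doubt real overexpression.

Expect the rescue samples to exceed scrambled, probably by tens to hundreds of times. I am very confident of the direction and much less so of the size, which is an estimate from typical CAG expression and says nothing yet about restored editing. Use a tenfold dilution series spanning roughly 0.01 to 10,000 times the scrambled level, made from linearized plasmid or amplicon because scrambled cDNA cannot reach the upper end, and include a reaction without reverse transcriptase for each rescue sample.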